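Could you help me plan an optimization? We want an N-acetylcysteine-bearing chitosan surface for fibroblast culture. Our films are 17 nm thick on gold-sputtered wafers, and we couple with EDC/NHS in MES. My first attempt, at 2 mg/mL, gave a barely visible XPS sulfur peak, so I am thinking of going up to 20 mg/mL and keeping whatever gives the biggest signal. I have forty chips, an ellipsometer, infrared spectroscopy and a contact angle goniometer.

Make survival of the film your first criterion. Your chitosan is held only by adsorption, and concentrated thiol appears to evict it by bonding to the gold. The biggest peak could easily come from your worst chip.

1. Try 0.4, 2, 4, 8, 12 and 20 mg/mL in triplicate, with 0.2 M EDC and 0.05 M NHS for one hour at 37 °C. Include buffer alone, EDC/NHS alone and thiol alone, the last to reveal simple adsorption.

2. Check for a pH near 6.5 once everything is added. N-acetylcysteine is acidic, and acid dissolves the film.

3. Rinse, dry and measure thickness. A value under the buffer control means you have lost material. A value under only the EDC/NHS control may just reflect fewer adducts.

4. Have the XPS operator report Au 4f with the other elements. Good coverage should hold gold to a few tenths of a percent. More gold on a thinner film points to detachment.

5. Request high-resolution S 2p scans. Fit gold thiolate near 162 eV, thiol or disulfide near 164 eV, and oxidized sulfur or MES at 168–169 eV.

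6. Eliminate every condition with either film loss or thiolate. Watch the middle concentrations closely, as they can be thinning before any thiolate is visible. Do not calculate substitution for these chips, even with thiolate subtracted.

7. For those left, compute total sulfur × (164 eV area ÷ total S 2p area), and pick the concentration where the curve first flattens.

8. Keep chips made that way in phosphate-buffered saline at 37 °C for a week, then verify that thickness and thiol persist.

Infrared bands, nitrogen and contact angle cannot prove grafting, since EDC/NHS changes all three by itself. You may end up near 4 mg/mL, but the evidence is narrow and displacement has not been seen directly. Sulfur will be near the detection limit, so check that your replicates agree.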